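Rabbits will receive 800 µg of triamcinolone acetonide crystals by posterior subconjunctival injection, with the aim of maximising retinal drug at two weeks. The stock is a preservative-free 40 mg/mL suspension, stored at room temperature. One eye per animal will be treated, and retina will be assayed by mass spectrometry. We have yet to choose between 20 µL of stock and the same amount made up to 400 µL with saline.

Benzyl alcohol toxicity is the familiar objection to ocular triamcinolone, but this stock has no preservative.

What needs thought is that the diluent decides how far a poorly soluble solid is scattered. Scattering brings it close to more routes out of the tissue as well as more routes in, and so may shorten its useful life. The 400 µL bleb would reach additional sclera, but probably also additional conjunctival drainage. A low reading could then be mistaken for poor scleral penetration.

With sunitinib pamoate crystals, a small, concentrated injection can yield several times the retinal level of a large one at equal dose. Whether this carries over to a steroid at two weeks needs checking.

1. Adopt 20 µL provisionally, and measure the drug that the needle actually delivers.
2. Pilot it against 400 µL, with saline as the only difference, and log any reflux.
3. Assay retina and injection site just after dosing and at days 7 and 14. An immediate shortfall at the site would suggest leakage or underdosing, and a faster decline would suggest clearance.
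4. Keep 20 µL unless the day-14 retinal levels favour dilution.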